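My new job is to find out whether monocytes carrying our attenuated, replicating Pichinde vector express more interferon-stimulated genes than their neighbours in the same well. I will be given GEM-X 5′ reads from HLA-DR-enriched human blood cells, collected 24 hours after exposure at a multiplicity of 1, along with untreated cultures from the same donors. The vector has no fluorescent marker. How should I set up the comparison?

Everything depends on labelling the carriers. I could dismiss these oligo-dT libraries because Pichinde RNA is untailed, but they do capture it, typically in about a third of monocytes. Special primers might catch more, but these reads are usable.

I will realign everything with the four viral genes and transgene added, confirm that untreated cultures are negative, and check exposed samples' empty droplets and lymphocytes for background. Positives need not be productively infected, and negatives may hide missed infections. My comparison will be between monocytes with and without detected vector RNA, within each donor.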